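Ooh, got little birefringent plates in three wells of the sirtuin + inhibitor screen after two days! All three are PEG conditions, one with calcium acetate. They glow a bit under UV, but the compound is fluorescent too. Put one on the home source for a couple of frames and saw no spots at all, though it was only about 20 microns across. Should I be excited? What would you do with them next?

Cautiously, yes. A 20 micron protein crystal often shows nothing at home, but two frames can also miss the sparse spots from salt or compound, and the glow settles nothing here.

- Repeat all three conditions with complex, protein alone, and compound in matching buffer. Plates without protein mean compound or salt, and calcium is especially suspect if there's phosphate around.
- Crush a spare plate. Protein usually crumbles softly, while salt cracks.
- Use the fragments to seed a grid around the hits, varying PEG by 5 percentage points and pH by half a unit.

Before sacrificing any, photograph them and cool the best in reservoir plus 20% glycerol and inhibitor. A wide sweep on a microfocus beamline is the best test, with closely spaced, low resolution spots confirming protein.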